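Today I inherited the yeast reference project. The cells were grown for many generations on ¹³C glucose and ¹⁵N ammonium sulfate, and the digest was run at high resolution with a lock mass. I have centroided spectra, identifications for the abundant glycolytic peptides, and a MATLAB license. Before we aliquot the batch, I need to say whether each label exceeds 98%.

Ordinarily I would change the abundances in isotopicdist, but this close to complete labeling its peptide masses can be more than 5 ppm wrong. I would end up blaming the lock mass for a software error. Loosening the tolerance would not rescue me, because carbon and nitrogen shifts differ by just 6.3 mDa, and at 2–5 ppm incorrect combinations score well.

I will use emass to get centroids directly. The size of the isotopicdist error is poorly documented, so I will test both programs at 100% against my own arithmetic: the light monoisotopic mass plus 1.0033548 Da per carbon and 0.9970349 Da per nitrogen. I need agreement comfortably inside 1 ppm.

Then I can scan both enrichments down to 0.1 percentage point steps on large, strong peptides. With each pattern's tallest peak set to 100, I will pair peaks within 1 ppm, count missing observations as zero, and minimize the root mean square intensity difference. I will believe a compact interior minimum below roughly 10.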